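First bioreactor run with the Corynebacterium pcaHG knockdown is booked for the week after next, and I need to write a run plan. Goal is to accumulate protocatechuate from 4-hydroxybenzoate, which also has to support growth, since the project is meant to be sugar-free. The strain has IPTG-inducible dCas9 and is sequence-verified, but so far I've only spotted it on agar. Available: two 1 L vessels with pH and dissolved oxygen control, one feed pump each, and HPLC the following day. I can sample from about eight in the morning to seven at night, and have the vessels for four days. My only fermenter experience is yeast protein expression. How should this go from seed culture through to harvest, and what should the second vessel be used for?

I would grow the cells uninduced, then induce and feed, using the second vessel as an uninduced control. Growth on 4-hydroxybenzoate requires PcaHG, so you need a partial knockdown after growth is established. Treat these numbers as starting points.

1. Next week, test growth in flasks of sugar-free CGXII with 2.5, 5 and 10 g/L 4-hydroxybenzoate. Also try 0, 0.01, 0.05, 0.2 and 1 mM IPTG, added in early exponential phase, choosing a dose that gives product while growth continues. Inducing at inoculation can give a weaker block and less product, but this may not hold for your strain, so compare both timings at one dose. Omit the usual protocatechuate supplement or measure it at time zero.
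2. Two days before the run, start a rich medium culture with antibiotics, then pass it into 4-hydroxybenzoate minimal medium to adapt. Calibrate the probes and pumps.
3. On the first morning, inoculate 600 mL per vessel to an OD600 of about 1, with 5 g/L substrate if tolerated. Use 30 °C, pH 7.0, 1 vvm air and 30% dissolved oxygen controlled by stirring. Have antifoam and acid ready, since consuming the substrate salt raises the pH.
4. Induce one vessel once OD is rising exponentially, probably that afternoon, unless your flasks favour another timing. Allow enough substrate, including feed, for about three more doublings to dilute the existing enzyme.
5. As the batch substrate runs out, start a neutralised feed of about 100 g/L at 1 to 2 mL/h. Keep overnight rates below the consumption estimated from your flasks, because excess substrate is inhibitory. Reduce the induced vessel's feed as demand falls.
6. Sample every two to three hours, including at eight and seven. Record OD, then spin, acidify and freeze the supernatants. Since HPLC lags a day, pause the feed briefly: a prompt rise in dissolved oxygen suggests substrate isn't accumulating.
7. Harvest on the fourth morning, leaving time to clean, and compare titre and molar yield, correcting for feed and sample volumes.

Protocatechuate oxidises and binds iron, so expect some darkening and avoid pH overshoots. If the flasks give no clear IPTG dose, use the vessels for a low and a high dose, with the uninduced control in a flask.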